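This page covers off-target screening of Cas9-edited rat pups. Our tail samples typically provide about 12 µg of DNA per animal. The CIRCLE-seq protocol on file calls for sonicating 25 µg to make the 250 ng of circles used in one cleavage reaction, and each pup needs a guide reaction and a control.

1. Fragment enzymatically before requesting more tissue, because this can recover far more circles than sonication.
2. Digest 3.5–4 µg to 300 bp in EDTA-free buffer, as EDTA inhibits the enzymes. Make circles as usual.
3. Divide circle mass by starting mass. Several percent is possible, but the evidence is slim, so measure your own recovery.
4. Divide 500 ng by that fraction to find the DNA needed for both reactions. Sample the pup again only if you have less, since the 25 µg figure assumes sonication.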